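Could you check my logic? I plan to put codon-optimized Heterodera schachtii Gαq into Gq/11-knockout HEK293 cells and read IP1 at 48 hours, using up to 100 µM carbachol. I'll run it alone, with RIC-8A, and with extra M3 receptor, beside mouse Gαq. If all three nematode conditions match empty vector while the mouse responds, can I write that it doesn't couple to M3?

Your negative would rest on conditions validated with a different, readily responding protein. Detection has a floor, and weak activity beneath it looks just like none. Hydrogenase researchers meet this when staining gels: under dilute hydrogen, even a major enzyme complex can be invisible, probably because it needs more gas than its neighbours do.

Your mouse control is the band that stains easily. It shows that the assay works, but you could still be dismissing a nematode protein that can couple to M3.

The dish you're missing has both additions. This Gαq can give nothing with RIC-8A alone and nothing with extra M3 alone, yet respond to carbachol when they are combined. Poor folding and weak coupling may each be enough to hide it, though that is unproven. Results differ between labs, so test it in your cells.

From the first experiment, include 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg vector per 10 cm dish. Give every condition a partner without Gαq, and accept a response that rises with dose and exceeds that partner in three independent transfections.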